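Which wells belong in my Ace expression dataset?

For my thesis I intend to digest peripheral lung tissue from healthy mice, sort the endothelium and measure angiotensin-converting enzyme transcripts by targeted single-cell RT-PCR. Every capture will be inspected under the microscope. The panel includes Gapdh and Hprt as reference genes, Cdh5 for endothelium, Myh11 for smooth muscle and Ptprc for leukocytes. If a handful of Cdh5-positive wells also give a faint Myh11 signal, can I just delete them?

Best answer: Wells with mixed markers turn up because sorting enriches a population without making it pure, so some unwanted material reaches the assay. Deleting those wells is the standard response, and it works as long as the cells you want generally lack the foreign marker.

That condition fails in endothelium freshly isolated from mouse aorta. There, single-cell RT-PCR picks up a little Myh11 across the whole population, and rejecting every positive well leaves nothing to study. Those cells have to be judged by how their Myh11 level compares with smooth muscle from the same digest.

Your cells will come from lung, however. About four in five sorted mouse lung endothelial cells carry only their own lineage marker, so you can expect to keep most of your sample under the ordinary rule.

So yes, delete them, faint signals included. Keep the visually confirmed single cells that express Gapdh, Hprt and Cdh5 and show neither Myh11 nor Ptprc, and measure Ace in that set.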